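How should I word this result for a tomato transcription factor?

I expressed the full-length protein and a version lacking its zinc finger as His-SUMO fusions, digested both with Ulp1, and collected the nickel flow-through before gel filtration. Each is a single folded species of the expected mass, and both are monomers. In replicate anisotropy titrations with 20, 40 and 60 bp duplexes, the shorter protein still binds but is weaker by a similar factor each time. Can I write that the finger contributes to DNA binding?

Best answer: Yes, that sentence fits your data.

The time to hesitate over a deletion result is when the proteins still carry a tag during the assay. A tag can cover a secondary DNA contact that the intact protein manages without, but on which the truncation depends. The missing domain then gets blamed for damage done partly by the tag, even though both constructs carry the same one. In that situation you would repeat the comparison with the tag removed or moved.

Your Ulp1 digest and second nickel step took the His-SUMO away before either protein met DNA, so there is nothing left to cause that problem. You have no reason to clone more fusions. Your three duplexes also agree, so the difference is not peculiar to one probe length.

Fit the dissociation constants as usual, and report KD(truncated)/KD(full-length) with its replicate error for each duplex. Mention the cleavage in your methods. Keep the word "contributes", because "is required" would overstate things for a protein that still binds without its finger.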